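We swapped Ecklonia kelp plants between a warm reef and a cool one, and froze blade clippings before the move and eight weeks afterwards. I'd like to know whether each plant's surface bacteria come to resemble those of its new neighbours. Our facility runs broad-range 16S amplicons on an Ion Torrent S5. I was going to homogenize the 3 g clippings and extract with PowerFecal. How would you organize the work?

Homogenizing those clippings would send their chloroplasts and alginate straight into your extraction. Chloroplast DNA consumes reads and alginate hinders PCR, whichever sequencer follows. Swabs also damage host cells, so use a wash.

Cut each thawed clipping into matching pieces, avoiding the growth zone. Give them two hours at 180 rpm and 25 °C in sterile phosphate-buffered saline containing 1% BFR Peroxyvir, which loosens biofilm with detergents and enzymes. Clear the liquid for 15 minutes at 300 × g, then centrifuge the supernatant for 10 minutes at 10,000 × g and 4 °C.

For the pellet, replace PowerFecal with bead-free QIAamp Fast DNA Stool, which tends to give fewer chloroplast reads. Expect very little DNA, and judge it by whether it amplifies undiluted. If only tenfold or hundredfold dilutions amplify, clean it further.

This may not transfer perfectly to Ecklonia, so first sequence spare tissue in triplicate, plus blanks. Divide your target bacterial depth by the non-chloroplast fraction to set total depth. Keep one protocol throughout, or processing differences could mimic a transplant effect.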